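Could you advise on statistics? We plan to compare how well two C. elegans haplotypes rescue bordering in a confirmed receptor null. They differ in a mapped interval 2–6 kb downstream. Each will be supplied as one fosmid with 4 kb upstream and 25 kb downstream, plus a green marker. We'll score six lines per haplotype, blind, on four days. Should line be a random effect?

Your comparison assumes that a clone containing the variable region also contains everything else the gene needs. But genetic mapping is blind to sequences that both strains share, and those may be essential and lie far out on either side.

Both your fosmids stop 4 kb upstream. If bordering depends on something beyond that, neither will rescue. Your model would then report no haplotype effect, even if the variant matters greatly in the chromosome.

So yes, make line a random effect, but first establish rescue, since the mapped interval doesn't define a working transgene. Co-inject overlapping fosmids of the more active haplotype, about 10 ng/µL each, covering roughly 25–40 kb on both sides. Those distances come from a single locus and may be generous. Compare the mixture with each fosmid alone, a compact construct and marker alone, using at least three lines and three assays per line. If only the mixture works, trim its ends, and make your haplotype comparison within a span that still restores bordering.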